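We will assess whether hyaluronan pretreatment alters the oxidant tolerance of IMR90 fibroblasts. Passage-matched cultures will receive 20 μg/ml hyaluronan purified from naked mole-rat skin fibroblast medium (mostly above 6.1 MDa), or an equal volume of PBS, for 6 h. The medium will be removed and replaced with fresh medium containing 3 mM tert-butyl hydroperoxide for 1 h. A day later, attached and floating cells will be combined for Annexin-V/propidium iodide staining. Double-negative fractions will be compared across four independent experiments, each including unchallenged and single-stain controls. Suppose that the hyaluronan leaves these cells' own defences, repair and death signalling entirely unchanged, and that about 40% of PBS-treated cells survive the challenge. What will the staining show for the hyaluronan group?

Let's follow the hyaluronan through the steps. With the cells' own biology unchanged, it can only alter the result by changing the oxidant dose they receive or the way we count them.

First, could material clinging to the cells or plastic consume the oxidant? At about 400 Da per disaccharide, 20 μg/ml is 50 μM in repeat units, against 3 mM tert-butyl hydroperoxide. That is a sixtyfold excess of oxidant before we remove anything. If we generously allow a tenth to stay behind, the excess is roughly six hundredfold. Hyaluronan also reacts poorly with the hydroperoxide itself. It does react with radicals, but the damaging ones are largely generated inside cells, beyond its reach.

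Second, could a retained coat act as a shield? A hyaluronan layer is almost entirely water, and the oxidant is a small, uncharged molecule of 90 Da. It should cross a layer a few micrometres thick in well under a second, and we expose the cells for an hour. Diffusion would have to slow by many thousands of times to matter.

Third, could the polymer distort harvesting or staining? It might in principle alter attachment, but we combine floating and attached cells. After the medium changes, another day and the staining washes, too little should remain to exclude Annexin-V or bind a meaningful share of the millimolar calcium that it needs. Any damage from detachment should affect both groups alike and show in our unchallenged controls.

So we expect about 40% double-negative cells in the hyaluronan group, matching PBS within experimental scatter. The remaining cells should be distributed similarly between Annexin-V-only and double-positive populations, and unchallenged cultures should stay highly viable. Residual hyaluronan will not produce appreciable apparent protection.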